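A few seconds can be all that separates taxadiene, a drug precursor made in engineered leaves, from a native plant compound on a gas chromatography column. Their main mass spectral ions match too, so an enzyme that boosts only the native compound can seem to improve production.

Blood offers another example. A fat-linked oligonucleotide drug travels in an albumin-sized fraction of plasma, but can stay there when albumin is missing, possibly bound to less abundant proteins of similar dimensions. Wherever sorting relies on one property, unexpected components can shelter behind expected ones.

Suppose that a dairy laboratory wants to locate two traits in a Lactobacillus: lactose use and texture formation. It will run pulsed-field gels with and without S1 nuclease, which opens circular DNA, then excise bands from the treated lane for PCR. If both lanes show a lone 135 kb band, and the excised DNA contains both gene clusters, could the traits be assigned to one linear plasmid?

The gel slice, like the leaf peak or plasma fraction, collects whatever arrives together. One cluster might lie on a linear plasmid and the other on an equally long circle, immobile until S1 acts. The laboratory would declare the traits linked, although either could be lost independently.

An unchanged band shows only that there is at least one plasmid. To resolve it, identify candidate replicons by sequencing and probe for each, and for both clusters, on a Southern blot extending up through the wells. A retained circle betrays itself by moving from well to band after S1. Signal in both bands still cannot prove linearity, as some circles run untreated. For that, make one cut well inside the putative ends: a circle yields one full-length fragment, and a linear plasmid two smaller ones.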